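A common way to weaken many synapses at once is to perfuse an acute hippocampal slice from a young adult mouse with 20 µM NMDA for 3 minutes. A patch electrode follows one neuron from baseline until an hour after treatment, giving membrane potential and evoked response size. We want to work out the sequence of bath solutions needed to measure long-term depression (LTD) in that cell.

The three minutes describe delivery, whereas exposure lasts longer. Bath concentration falls as exp(−flow × time/volume), and tissue clears later still. Meanwhile, depolarization relieves magnesium block, so residual NMDA probably sustains inward current. With washout alone, some neurons never repolarize.

It follows that the stimulus should end by receptor blockade. Switch immediately from NMDA to 100 µM APV for 5 minutes, then wash, using artificial cerebrospinal fluid with 1.3 mM Mg²⁺ and 1 mM ascorbate throughout. LTD, already triggered, still develops. The protection is unquantified, so count cells that stay depolarized.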